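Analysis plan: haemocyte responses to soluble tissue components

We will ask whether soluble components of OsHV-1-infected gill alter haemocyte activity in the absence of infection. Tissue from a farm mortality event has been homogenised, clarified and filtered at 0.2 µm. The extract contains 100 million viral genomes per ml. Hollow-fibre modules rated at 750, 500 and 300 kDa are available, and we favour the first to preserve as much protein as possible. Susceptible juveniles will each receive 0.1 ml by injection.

The starting load is ten million genomes per injection, so even a small leak matters. Although virion diameter suggests complete retention, a 750 kDa membrane can pass roughly 5% of OsHV-1, some of it infectious. That would leave about 500,000 genomes per juvenile, potentially as lethal as untreated extract. Our haemocyte measurements would then reflect infection. We will therefore make 500 kDa the leading candidate and select the membrane by the infectivity of its permeate.

1. We will pass 10 ml through the 750, 500 and 300 kDa modules in turn, concentrating tenfold at each stage and sampling the permeate before feeding it onward.
2. We will restore fractions to the starting volume with virus-free seawater so that concentrations can be compared.
3. We will quantify every fraction by qPCR. Log reduction is log10(feed concentration/permeate concentration), and dose is genomes per ml multiplied by 0.1 ml. Clearance will be judged by dose, since 95% removal is only 1.3 logs.
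4. We will count SYBR Gold-stained particles on 0.02 µm filters by epifluorescence. Counts of the same order as genome copies will argue against free DNA, but cannot settle the matter because phages also stain.
5. We will compare survival of susceptible juveniles given each fraction, the feed or seawater. This is the deciding test. A permeate will qualify only if it causes no deaths beyond the seawater background while the feed kills. Until then, any qPCR-positive permeate will be considered infectious.
6. We will adopt the largest qualifying cutoff, since tighter membranes probably remove more protein. If infectivity persists, we will refilter or lower the cutoff.

Evidence for 500 kDa is limited, and a module placed second in a series receives an already depleted feed. We will therefore repeat the qPCR and survival checks on any batch filtered directly. We will report a passing batch as having no detectable infectivity, because survival does not establish absence of virus.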